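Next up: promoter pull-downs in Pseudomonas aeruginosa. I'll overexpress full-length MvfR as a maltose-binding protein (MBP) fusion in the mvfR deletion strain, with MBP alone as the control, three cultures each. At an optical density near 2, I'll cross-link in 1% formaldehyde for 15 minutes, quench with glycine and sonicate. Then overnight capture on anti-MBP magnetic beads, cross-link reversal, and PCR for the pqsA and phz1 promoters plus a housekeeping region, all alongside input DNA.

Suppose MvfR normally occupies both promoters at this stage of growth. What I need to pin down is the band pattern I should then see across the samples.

The tag is large: MBP is roughly 42 kDa, against roughly 37 kDa for MvfR, a LysR-type regulator that has to oligomerize to bind DNA. With the native gene deleted, all promoter binding depends on the fusion. Could MBP get in the way?

Size alone is a weak reason to expect that. MBP folds as a separate domain, tends to improve its partner's solubility, and is commonly fused to bacterial regulators that go on binding their sites. It would have to nearly abolish binding to erase the bands, since overexpression and cross-linking both help offset a modest loss of affinity. The cultures will also show whether the fusion is active, because restored MvfR function brings back blue-green pyocyanin. I expect it to work, giving this pattern.

Input DNA from both strains should give all three bands: pqsA, phz1 and the housekeeping region.

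The MBP–MvfR pull-down should give clear pqsA and phz1 bands, with the housekeeping band absent or faint.

The MBP-only pull-down should give no bands, or only faint background, for all three regions.

This should repeat across the three cultures, with PCR cycles kept low enough that background does not catch up. The two promoter bands need not be equally bright. Occupancy shows as enrichment of each promoter, relative to its input, over both the MBP-only control and the housekeeping region.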